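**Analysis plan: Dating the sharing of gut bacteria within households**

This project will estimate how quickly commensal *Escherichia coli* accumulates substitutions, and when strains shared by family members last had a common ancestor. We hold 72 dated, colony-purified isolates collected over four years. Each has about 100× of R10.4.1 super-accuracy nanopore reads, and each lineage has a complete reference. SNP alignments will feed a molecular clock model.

Missing substitutions would distort the dates, so both Clair3 and PACU will nominate sites from mapped reads. Clair3's `--haploid_precise` can delete true variants labelled heterozygous, sometimes from every carrier, beyond the reach of recounting its own sites. We will not admit all heterozygous calls, because false additions would outnumber recoveries.

After caller-specific filtering, we will recount pooled sites in every isolate, recording N without a clear majority on both strands. Uniquely mapped repeats at normal depth will remain. Because pooling is unbenchmarked, Illumina will validate a subset, and polished assemblies will cross-check marginal clusters.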